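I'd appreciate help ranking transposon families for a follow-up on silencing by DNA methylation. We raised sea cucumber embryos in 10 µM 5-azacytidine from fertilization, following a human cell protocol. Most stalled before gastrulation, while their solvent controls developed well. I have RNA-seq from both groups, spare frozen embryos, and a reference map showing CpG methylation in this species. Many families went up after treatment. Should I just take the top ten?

Your embryos stalled on a mammalian protocol, and nothing yet shows that they lost methylation. In invertebrate embryos, 5-azacytidine can block gastrulation without measurable demethylation, so your ranking could reflect toxicity or developmental stage.

Start with shallow enzymatic methyl sequencing of the frozen material, including conversion controls. Compare the fraction of CpG calls that are methylated between groups.

Then find a treatment that allows development. Analogs transfer poorly between species, so test several inhibitors together against solvent in three or more crosses. Include zebularine at 10–100 µM and GSK-3484862 near 5 µM. Depending on compound and species, you could lose a few percent of methylation or most of it, and only measurement will tell for sea cucumbers. Keep the lowest dose giving a consistent drop with gastrulation and body plan preserved, and repeat the RNA-seq with enough crosses to detect that drop.

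Rank families from those data, favoring intergenic copies that were methylated in controls, since copies inside genes may simply follow host transcription. Claiming silencing will still require independent evidence, such as DNMT1 disruption.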